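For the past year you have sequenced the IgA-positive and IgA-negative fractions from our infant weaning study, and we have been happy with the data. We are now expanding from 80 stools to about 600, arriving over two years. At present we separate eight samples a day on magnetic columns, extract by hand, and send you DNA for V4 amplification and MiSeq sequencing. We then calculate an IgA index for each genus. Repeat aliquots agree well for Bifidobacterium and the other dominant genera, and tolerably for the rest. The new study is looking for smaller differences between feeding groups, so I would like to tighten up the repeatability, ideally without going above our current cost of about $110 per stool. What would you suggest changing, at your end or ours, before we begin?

I'd move to 96-well magnetic separation and plate-based extraction, and spend the labour saved on duplicate separations. Separation and low DNA input probably contribute most of your scatter, and averaging duplicates cuts that random error by about 30%.

First, run a dozen stools in duplicate by both methods, and let us amplify some extracts twice to distinguish your variation from ours. We should cost that workflow against the $110 before you commit. If plates give poorer enrichment or cost too much, keep the columns and duplicate every tenth stool.

At your end, freeze aliquots on arrival, standardise input at around 10⁷ to 10⁸ bacteria, and reserve antibody and bead lots where shelf life allows. Keep bead-beating for Bifidobacterium. Balance feeding groups across batches, keep each infant's samples together, and include a blank and an aliquot of one pooled stool every time to reveal drift.

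At ours, I'd add 16S qPCR to flag weak fractions, standardise template input, and sequence partners together, aiming for 30,000 to 50,000 reads each. Unequal depth between partners may shift the index even after rarefying, so we'd also report log2(positive reads/negative reads) from the raw totals. Check whether it explains any disagreement between your existing repeats, and compare feeding groups with and without it as a covariate.

Finally, record the percentage of coated bacteria by cytometry if you can. That allows the probability ratio, which depends less on abundance than the IgA index does, a real advantage as communities shift during weaning.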